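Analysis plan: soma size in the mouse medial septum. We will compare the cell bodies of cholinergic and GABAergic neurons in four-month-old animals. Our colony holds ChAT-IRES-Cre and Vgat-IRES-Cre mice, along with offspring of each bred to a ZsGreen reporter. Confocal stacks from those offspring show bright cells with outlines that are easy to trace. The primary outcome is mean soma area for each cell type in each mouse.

We will replace the Vgat cross, which permanently records past Cre activity and can label most basal forebrain cholinergic neurons too. Adult Vgat-IRES-Cre mice will instead receive about 30 nl of Cre-dependent fluorophore AAV four weeks before imaging.

We will retain the ChAT cross, since it usually matches virus, with nearly all labeled cells being cholinergic. Because specificity varies between labs and animals, we will exclude mice with obvious off-target expression and immunostain for ChAT, requiring double-labeled cells divided by reporter-positive cells to reach 95%. Vgat labeling will be checked by in situ hybridization.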